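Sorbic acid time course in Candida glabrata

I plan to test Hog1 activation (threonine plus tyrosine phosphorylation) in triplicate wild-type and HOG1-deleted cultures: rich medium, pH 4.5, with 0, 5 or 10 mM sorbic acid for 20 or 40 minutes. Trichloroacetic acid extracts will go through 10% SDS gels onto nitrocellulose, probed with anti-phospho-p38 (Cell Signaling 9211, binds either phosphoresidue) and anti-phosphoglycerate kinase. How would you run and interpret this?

At pH 4.5, roughly two-thirds of sorbic acid is undissociated and able to enter cells, so both doses should impose substantial stress. The useful comparison is with a solvent-matched, pH-matched culture at each time.

Because the antibody recognizes either phosphoresidue, a stronger band could in principle represent singly phosphorylated Hog1 with little activity. To mislead, that form would have to account for most of the increase. Pbs2 phosphorylates both sites, however, and although incomplete phosphorylation and phosphatases generate some singly modified protein, a strong rise without the dual form is unlikely. This limits claims about the exact active fraction but should not reverse the conclusion.

Harvesting can itself activate Hog1, potentially enough to obscure a modest response. Adding trichloroacetic acid directly to the culture before centrifugation largely removes that risk.

The experiment can proceed as planned, using mid-exponential cultures already adapted to pH 4.5, with pH checked after acid addition. A five-minute treatment with 0.5 M NaCl provides a positive control. Membranes should be blocked in BSA and Tris-buffered saline. Hog1, near 50 kDa, runs close to phosphoglycerate kinase, near 45 kDa, so separate fluorescence channels or duplicate blots are preferable. A band that increases relative to the loading control in treated wild type and is absent from the deletion supports Hog1 pathway activation. A decline by 40 minutes would suggest adaptation, while a negative result would warrant sampling at 5 to 10 minutes. Dual phosphorylation remains a reasonable inference rather than a direct measurement.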